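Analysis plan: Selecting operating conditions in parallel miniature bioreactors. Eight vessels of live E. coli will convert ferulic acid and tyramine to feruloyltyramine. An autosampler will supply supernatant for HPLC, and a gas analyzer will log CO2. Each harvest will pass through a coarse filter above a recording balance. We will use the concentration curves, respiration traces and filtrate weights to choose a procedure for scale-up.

These curves arise as product supersaturates, nucleates and drops out of solution, while respiration temporarily dips. We will therefore rank conditions by fresh-broth filtration time and recovery, with no penalty for a high dissolved peak. Unseeded operation is the default. Pure or crude seeds flatten the peak but can clog the filter, without preventing the dip or raising titer, so selecting the flattest curve would mislead us. Because the evidence against seeding is thin, any seeded condition will have an unseeded control, with both filtered on harvest day.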